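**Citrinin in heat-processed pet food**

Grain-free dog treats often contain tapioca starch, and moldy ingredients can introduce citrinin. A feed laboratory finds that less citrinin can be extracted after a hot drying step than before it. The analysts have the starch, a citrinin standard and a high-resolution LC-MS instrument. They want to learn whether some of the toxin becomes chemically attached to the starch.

Use real starch, then cut it into measurable pieces. The customary model, methyl glucoside, can consume citrinin while yielding almost no identifiable conjugate, so it cannot exclude binding.

1. Combine 100 mg starch, 100 µL water and 200 µL citrinin (1 mg/mL in acetonitrile) in triplicate. Include starch-only and citrinin-only controls.
2. Dry overnight and heat uncapped for 60 minutes at 140 °C.
3. Digest with 2 mL water and 100 µL heat-stable α-amylase for 30 minutes at 95 °C.
4. Mix 200 µL cooled supernatant with 800 µL acetonitrile, centrifuge, and dilute to 40% acetonitrile for reversed-phase, positive-ion LC-MS.

Calculate targets as citrinin + sugar − H₂O − CO₂, because the intact ester is barely visible. One glucose gives m/z 369.1544, two give 531.2072, and three, less certainly, give 693.2600. Accept peaks within 5 ppm that elute before citrinin, exceed twice the starch blank and are missing from the citrinin-only control.

These assignments rest on limited evidence, so run soluble starch alongside the tapioca as a check. The conjugates' toxicity is unknown.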